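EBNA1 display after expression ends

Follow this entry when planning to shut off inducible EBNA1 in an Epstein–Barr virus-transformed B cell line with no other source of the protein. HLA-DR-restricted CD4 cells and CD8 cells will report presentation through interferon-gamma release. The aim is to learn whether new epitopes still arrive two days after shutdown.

1. With expression on, confirm that step 2 permits survival, loss of recognition and return, since results need not transfer between alleles.
2. Two days after shutdown, give cells 20 minutes at pH 3.1 on ice, because old epitopes mask arrivals. In these lines, both MHC classes lose detectable epitopes and cells survive, so class II is no acid-resistant control.
3. Neutralise, wash and reculture beside untreated cells to allow recovery.
4. Fix samples immediately and daily to freeze their display, and count returning recognition as resupply.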